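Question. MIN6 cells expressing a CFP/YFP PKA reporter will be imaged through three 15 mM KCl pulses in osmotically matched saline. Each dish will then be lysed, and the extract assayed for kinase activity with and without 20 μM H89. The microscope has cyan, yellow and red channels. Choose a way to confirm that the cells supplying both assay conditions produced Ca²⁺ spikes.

Model answer. Cell shrinkage might distort fluorescence, but the matched saline removes the osmotic step. Pairing an inhibitor with a yes-or-no measurement raises another possibility, that a diminished response will be too faint to register. In living MIN6 cells, H89 can leave RCaMP flat while YC-Nano50 still reveals spikes, probably because weakened rises need a higher-affinity indicator.

For that to happen, the drug must be present during recording. Here it meets only the extract, so every spike occurs in untreated cells, where RCaMP follows these pulses well.

The ordinary choice is therefore correct. Co-express RCaMP, record it in the red channel alongside the PKA reporter, and normalize to baseline. Confirm a reversible rise at each pulse, then lyse the cells and divide the extract.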